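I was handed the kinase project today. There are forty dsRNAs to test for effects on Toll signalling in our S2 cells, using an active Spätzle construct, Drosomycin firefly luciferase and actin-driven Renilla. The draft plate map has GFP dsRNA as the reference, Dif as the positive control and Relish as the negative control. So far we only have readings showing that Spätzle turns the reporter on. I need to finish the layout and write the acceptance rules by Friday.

The Relish wells are what I most need to change. The map follows the textbook, but this promoter in Spätzle-stimulated S2 cells can need Relish as well as Dorsal, while Dif matters little. I could end up rejecting a good plate on both controls. To identify the pathway I have to interrupt it upstream, so MyD88 will be my blocking control and Kenny my specificity control.

Not every lab sees the same dependence, so I will check our cells before using any kinase dsRNA.

1. I will cotransfect both luciferase plasmids and Spätzle with dsRNA against MyD88, Dorsal, Dif, Relish, PGRP-LC, Imd, Tab2 or Kenny. GFP dsRNA wells go in with and without Spätzle, and I will read at about 48 hours.
2. I will take R as firefly over Renilla and report 100 × R(knockdown) / R(induced GFP). Uninduced GFP defines complete loss.
3. I expect MyD88, Dorsal and Relish knockdowns to remove most induction, and the rest to leave most of it. My acceptance limits will come from these measurements.
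4. I need proof that the Imd-side dsRNAs work, so I will test them on an Attacin A reporter given heat-killed E. coli for four hours. If they block that but spare the Spätzle response, upstream Imd signalling is an unlikely reason for needing Relish. If they lower both, I will look for unintended Imd stimulation.
5. Then I can screen. Any kinase whose silencing raises the signal gets co-silenced with MyD88 or Imd. Suppression will tell me which adaptor is required, though it cannot tell me their order.
6. Hits will go into infected and uninfected flies, with several target genes measured.

Dorsal and Relish might cooperate at the promoter, but these knockdowns cannot prove it. I must also recalibrate if we switch to constitutively active Toll, and I should not carry this pattern over to adults, where Dif is the main effector.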